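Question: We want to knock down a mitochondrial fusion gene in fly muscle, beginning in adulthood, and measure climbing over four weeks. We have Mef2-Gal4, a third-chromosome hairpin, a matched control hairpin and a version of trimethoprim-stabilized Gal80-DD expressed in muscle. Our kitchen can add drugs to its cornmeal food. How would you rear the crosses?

Best answer: Your starting point depends on blocking an activity that remains physically present, and whatever survives a block gets mistaken for the effect under study. In mouse reporter assays, an unknown kidney phosphatase can withstand the heat and inhibitor meant to silence it, mimicking reporter expression. For you, surviving Gal4 activity could damage growing muscle and mimic adult wasting.

With neuronal nSyb-Gal4, repression by Gal80-DD on trimethoprim is only partial at 25°C, so flies can eclose already weak. Borrow the remedy: rear on 1 mM trimethoprim at 18°C, then transfer to plain food at 25°C at eclosion. Drivers differ, so pilot yours at both temperatures, with and without drug. Judge leak by larval muscle mitochondria and day-1 climbing against controls, because reporter signal and eclosion rates can overlook it.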